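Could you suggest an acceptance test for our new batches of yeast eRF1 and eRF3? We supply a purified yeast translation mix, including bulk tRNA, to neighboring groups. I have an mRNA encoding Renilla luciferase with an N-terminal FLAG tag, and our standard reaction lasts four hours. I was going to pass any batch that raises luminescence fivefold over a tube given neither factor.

That threshold could reject good batches. Your blank may glow almost as strongly, because ribosomes left for hours without release factors can apparently misread the stop and produce a longer, functional enzyme. Run both reactions on an anti-FLAG blot, digesting a portion of each with RNase A. Look for slower bands in the blank that withstand digestion, and pass batches that replace them with normally sized protein. The supporting evidence is from a human mixture, and other groups' findings are mixed, so try this first with a yeast batch you trust.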